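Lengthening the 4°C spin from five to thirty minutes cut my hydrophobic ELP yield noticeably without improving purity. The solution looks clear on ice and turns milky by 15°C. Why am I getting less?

Most likely your ELP is just starting to aggregate at 4°C. Even a clear solution can hold small aggregates, which mostly stay suspended in a brief spin but increasingly pellet in a long one. Go back to five minutes, since the extra time bought you no purity, and try two. Some loss will remain and varies by construct, so compare pellets and supernatants by SDS-PAGE and use the shortest spin that clears contaminants.

Three things can add to the loss.

1. The sample warms up. A centrifuge set to 4°C can run several degrees warmer in the tube at high speed. Prechill the rotor, adapters and tubes, though setting it a couple of degrees colder may not help.
2. High concentration and salt carried over from the hot spin both lower the transition. Drain that pellet thoroughly and resuspend in two to four times more ice-cold, low-salt buffer, as slight dilution may do little.
3. The ELP hasn't fully dissolved. Allow 30 to 60 minutes of gentle mixing on ice.

To check for warming, spin a tube of buffer for thirty minutes and measure its temperature immediately, then hold some sample at that temperature. Clouding points to the first two causes, while staying clear leaves small aggregates or incomplete dissolution.

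If you kept the pellets, extract them overnight in cold, low-salt buffer and check by SDS-PAGE, as the missing protein should be recoverable. Only if losses stay high with short spins, add 1 to 2 M urea for the cold step to raise the transition. Dialyse it out before the hot spin, since urea, especially around 4 M, can push the transition beyond practical warming temperatures.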